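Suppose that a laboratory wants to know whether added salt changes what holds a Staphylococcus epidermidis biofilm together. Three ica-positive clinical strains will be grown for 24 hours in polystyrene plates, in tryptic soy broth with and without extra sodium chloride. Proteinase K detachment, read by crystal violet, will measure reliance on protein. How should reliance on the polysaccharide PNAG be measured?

Any such test uses collapse to reveal a component's job. It therefore needs a treatment that destroys the component's strength, and merely reacting with it may fall short. Chains that remain continuous may go on binding cells together.

The customary choice, periodate, opens PNAG's sugar rings but leaves the chain unbroken, which probably explains why PNAG-dependent biofilms sometimes withstand it. A mixed matrix would then respond only to the protease. If this happened in just one medium, salt would seem to switch PNAG dependence on or off. Laboratories disagree about such resistance, and some never encounter it, so it must be checked locally.

Periodate resistance cannot exclude a structural role for PNAG, even alongside protease sensitivity and a successful positive control. Measure that role with dispersin B, which cuts the chain, at 20 µg/ml for 30 minutes at 30°C. For each strain and medium, calculate percentage removal as 100 × (1 − treated/buffer control) from blank-corrected absorbances. Run periodate wells and an anti-PNAG blot alongside to identify any producers that periodate misses. Wherever both enzymes remove biofilm, record dependence on both PNAG and protein.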